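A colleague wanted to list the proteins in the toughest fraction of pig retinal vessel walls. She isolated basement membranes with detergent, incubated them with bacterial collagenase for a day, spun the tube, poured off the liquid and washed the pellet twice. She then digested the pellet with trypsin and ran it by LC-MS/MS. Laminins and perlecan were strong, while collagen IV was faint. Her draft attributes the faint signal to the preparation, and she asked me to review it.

The liquid was poured off after collagenase, so whatever that enzyme released never reached the instrument. That makes her reading reasonable.

Faint collagen IV deserves suspicion when collagenase and trypsin act in the same tube and the entire digest is analyzed. In retinal vessel membranes handled that way, it should be a leading component even with an ordinary tryptic search. The likely, though untested, reason is that its NC1 domains resist collagenase and go on to yield intense peptides. Had she kept everything, I would have asked her to look for undissolved material and inspect those peptides before blaming the enzyme.

Here, the soluble helical fragments and any released NC1 domains left with the supernatant and washes. A residue depleted of collagen IV is the expected product, and the residue is what she set out to describe.

She can go ahead with her tryptic search, exclude cellular contaminants and report each protein as 100 × its peak area / total matrix peak area. Her explanation can stand, with the table labeled as the collagenase-insoluble fraction.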